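An extract that leaves pigmentation genes unchanged in cultured pigment cells is easily labelled inactive, especially when the positive control works. Yet it may amplify a hormone normally supplied by neighbouring skin cells, and act once a trace is restored. The control brings its own signal, so it gives no warning.

In general, whatever strengthens a response is hard to detect until something starts that response.

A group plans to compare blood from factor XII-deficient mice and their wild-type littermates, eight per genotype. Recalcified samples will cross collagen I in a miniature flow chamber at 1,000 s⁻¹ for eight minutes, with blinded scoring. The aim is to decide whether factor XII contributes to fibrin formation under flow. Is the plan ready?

It rests a broad verdict on one surface lacking a natural stimulus, which invites underestimation. Tissue factor, present in injured vessels, corresponds to the missing hormone. If wild-type blood scarcely clots without it, factor XII could be wrongly declared irrelevant.

The plan needs a pilot. In human blood, immobilised tissue factor can enlarge the absolute effect of blocking factor XIIa, despite offering a bypass. Laboratories disagree even there, so for mice this is a suspicion. Add a downstream collagen spot overlaid with tissue factor, starting near 500 pM. Unlike the trace of hormone, it should produce a response itself, with wild-type fibrin accumulating mainly in minutes four to eight. Make it a primary surface, and check whether the genotype difference in coverage exceeds that on collagen alone.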